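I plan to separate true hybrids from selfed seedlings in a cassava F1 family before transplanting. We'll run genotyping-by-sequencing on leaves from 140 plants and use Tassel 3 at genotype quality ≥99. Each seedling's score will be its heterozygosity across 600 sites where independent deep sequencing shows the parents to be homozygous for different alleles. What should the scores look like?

You are treating mixed calls as evidence, and whenever many uniform things are measured, some get misread as mixed. If each misreading counts as a finding, the total balloons. That is how Tassel 3 at your cutoff can list around thirty times more false SNPs than GATK at ≥20. The surplus sits at monomorphic sites, and emerges when all sites are sorted into Mendelian classes.

Your selfed seedlings may well pick up some false heterozygotes too. But those would matter only if a few calls could decide the outcome. At your sites, a hybrid is truly heterozygous throughout and a self is homozygous throughout. Scattered errors cannot close that gap.

Expect hybrids towards 100% and any selfs near zero. Run Tassel as planned, and transplant the upper group.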